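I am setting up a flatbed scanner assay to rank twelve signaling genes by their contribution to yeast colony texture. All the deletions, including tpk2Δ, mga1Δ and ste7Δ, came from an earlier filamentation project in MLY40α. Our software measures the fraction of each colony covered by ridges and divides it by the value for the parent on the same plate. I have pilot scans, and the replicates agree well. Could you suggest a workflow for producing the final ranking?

Each ridge measurement arises from a deletion acting together with everything else in the strain. In MLY40α, that includes the RIM15 nonsense allele 1216G>T, which is absent from its supposed congenic partner MLY41a. The allele costs the parent little texture but greatly magnifies the weak effects of tpk2Δ and mga1Δ. Dividing by the parent leaves that interaction in the ratio, so those genes can rank too high however precise the scanner is.

1. Confirm the RIM15 genotype of your stocks by sequencing, and search available genome data for other stops or frameshifts. Relabel affected knockouts as double mutants.
2. Rebuild the panel in sequence-verified MLY41a. This will improve the ranking more than any imaging adjustment. Alternatively, repair or cross out the allele and sequence again.
3. Use a reference of the same lineage, ploidy and mating type. Being MATα independently lowers complexity a little, and diploids are largely smooth.
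4. Plate everything together on yeast extract and peptone agar containing 0.5% glucose. Scan on day six under coded names, and rank the RIM15⁺ knockouts.
5. Where old and new versions disagree, cross the new knockout to a rim15Δ strain bearing another marker. Dissect tetrads and scan several segregants of wild type, each single mutant and the double mutant, under the same conditions.
6. Within each mating type, define loss as wild-type ridge coverage minus mutant coverage. Calculate the double mutant's loss minus both single losses. A positive value beyond the scatter among segregants supports synergy.
7. Put intact RIM15 back into the double mutant and check that ridges return to the single-deletion level.

The evidence for synergy comes from qualitative scoring of TPK2 and MGA1 crosses, so it supplies no correction factor for your old scans. The stop is also usually milder than rim15Δ. Do not attribute every mismatch to it, since ste7Δ abolishes structure in MATa but leaves a little in MATα. Finally, a gene needed for filamentation may rightly rank low here.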